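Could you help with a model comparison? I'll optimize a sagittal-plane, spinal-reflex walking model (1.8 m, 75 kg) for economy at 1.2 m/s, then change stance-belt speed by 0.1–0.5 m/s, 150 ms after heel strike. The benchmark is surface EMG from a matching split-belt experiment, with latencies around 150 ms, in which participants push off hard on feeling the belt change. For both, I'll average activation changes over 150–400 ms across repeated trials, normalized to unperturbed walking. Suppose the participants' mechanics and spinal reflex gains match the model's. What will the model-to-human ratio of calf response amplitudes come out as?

I start at the belt, whose speed change alters ankle motion, calf length and tendon force. With matched mechanics and gains, model and participants should generate about the same spinal response. In the model, that is the whole signal.

In people, the same sensory information also ascends to the brain. A latency of 150 ms doesn't itself prove a supraspinal contribution, since the belt and tendon take time to transmit the disturbance. But these participants push off hard when they feel the change, which adds a deliberate motor command. Prepared reactions can begin within roughly 150–250 ms, so that command occupies much of the 150–400 ms window.

At the motor neurons, spinal and descending drive combine, and the electrodes record both. Averaging retains the push because it is time-locked to the perturbation. Normalizing to unperturbed walking retains it too, because those steps contain no extra push. EMG also leads modelled activation by tens of milliseconds, but that should matter much less over a 250 ms window.

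The ratio is therefore roughly the spinal response divided by the spinal plus voluntary response. A push merely equal to the reflex would halve it, and a hard push could easily exceed the reflex, especially at 0.1 m/s.

I expect a ratio well below one, plausibly below a half, although the exact value can't be derived from these details. That would not show that the model's gains are too low. I would benchmark against participants told to keep walking without deliberately reacting, or add a descending push-off command to the model.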